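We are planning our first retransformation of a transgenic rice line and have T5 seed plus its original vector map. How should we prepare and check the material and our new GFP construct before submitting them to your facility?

First make sure the GFP construct uses a different plant selection marker. If the line carries hpt, use bar or nptII with G418. Confirm the old marker by PCR, and avoid reusing promoters where possible, since repeats can trigger silencing.

Test 20 to 30 seedlings for transgene segregation and check expression in several. Aim for about 200 clean, mature seeds with at least 85% germination, plus untransformed seed of that cultivar.

Sequence the whole binary plasmid and check GFP transiently, ideally in rice protoplasts. A few micrograms at 100 ng/µl is usually ample.

I'm not affiliated with a facility, so confirm quantities, Agrobacterium strain and GM shipping paperwork with yours. Send both maps and the cultivar name early, because many indica varieties need a callus regeneration trial.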